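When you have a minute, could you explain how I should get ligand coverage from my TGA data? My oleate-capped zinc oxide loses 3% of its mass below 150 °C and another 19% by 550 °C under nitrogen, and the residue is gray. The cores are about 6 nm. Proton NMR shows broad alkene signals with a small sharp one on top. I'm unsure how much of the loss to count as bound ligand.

Count the 19% as total oleate and oleic acid, and exclude the first 3% as solvent and water. That gives about 2.9 ligands per nm², a plausible coverage for ZnO.

- Taking the 78% residue as ZnO, you have 19/78 = 0.244 g of ligand per gram of core, or 0.87 mmol/g at 281.5 g/mol.
- The surface area of spheres is 6/(density × diameter), or 178 m²/g for 6 nm and 5.61 g/cm³.
- Multiply the moles by Avogadro's number and divide by that area to get the coverage.

Two corrections pull in opposite directions. The broad alkene signal is bound oleate, while the sharp one is probably free oleic acid or oleate, which inflates the result. Fit both using a spectrum with a long relaxation delay, about 30 seconds, and multiply by the broad fraction. If 10% is free, coverage becomes 2.6 per nm². Alternatively, wash once more and check that the sharp signal shrinks.

The gray residue probably contains char, which makes you undercount ligand. Rerun in air to 600 °C, hold to constant mass, and use that white residue as your core mass.

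Until then, report roughly 3 per nm², since a 10% error in diameter alone shifts it by 10%. For an independent check, use quantitative NMR on a weighed sample with an internal standard.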